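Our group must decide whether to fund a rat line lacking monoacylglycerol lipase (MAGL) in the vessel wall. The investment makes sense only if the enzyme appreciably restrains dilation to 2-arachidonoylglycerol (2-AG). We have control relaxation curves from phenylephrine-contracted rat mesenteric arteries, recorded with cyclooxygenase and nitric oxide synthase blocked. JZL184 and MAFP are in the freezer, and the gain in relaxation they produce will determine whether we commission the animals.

The usual way to mimic a knockout is to apply 1–10 µM inhibitor, but at those levels these compounds may relax the artery themselves. That could justify an expensive rat line with an effect that deleting the gene would never reproduce.

To see why, let a be fractional relaxation to 2-AG with vehicle, b the relaxation with MAGL inhibited, and s the fraction of tone removed by the drug alone. Assuming independent actions, treated vessels retain (1 − b)(1 − s) of their tone. Therefore:

Apparent gain = (b − a) + s(1 − b).

The decision depends on b − a, yet the apparent gain can be positive even when b equals a. Extra phenylephrine may conceal the drug's action without removing it. We need s near zero, which is feasible because covalent inhibition accumulates at low concentrations.

1. **Choose the exposure.** Allow 40 minutes with 300 nM JZL184 or 30 nM MAFP, which is enough to enhance 2-AG responses in this preparation.
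2. **Measure s first.** Follow contracted segments with drug alone and with vehicle for the length of a curve, reducing the concentration if the drug lowers tension. The exact ceilings are poorly established, so everything rests on this check.
3. **Estimate the gain.** Apply cumulative 2-AG from 1 nM to 10 µM, expressing relaxation as 100 × (contracted − current tension)/(contracted − baseline tension). Compare pEC50 where curves plateau and areas where they do not.
4. **Check its origin.** Both inhibitors should enhance 2-AG responses, since MAFP alone is unselective, and neither should enhance anandamide responses. Capsazepine at 3 µM should nearly abolish the 2-AG response by blocking TRPV1.
5. **Examine a negative result.** Extend incubation, or expose arterial homogenate to 1 µM deuterated 2-AG for 20 minutes and check by mass spectrometry that the inhibitor preserves 2-AG plus 1-AG.

A gain that passes these checks supports commissioning the line. Inhibition may be incomplete, so it does not predict the exact effect of deletion.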